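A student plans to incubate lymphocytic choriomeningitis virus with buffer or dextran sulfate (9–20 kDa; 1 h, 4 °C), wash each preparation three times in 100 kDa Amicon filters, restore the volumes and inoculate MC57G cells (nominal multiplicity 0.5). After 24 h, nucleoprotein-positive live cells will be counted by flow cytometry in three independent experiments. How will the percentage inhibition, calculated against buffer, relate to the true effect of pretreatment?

A 100 kDa membrane retains virions, which are roughly 100 nm across, while allowing free 9–20 kDa dextran sulfate to wash through. The cells therefore receive virus with whatever polymer remains bound, and nucleoprotein staining reports how many become infected.

Three spins may well cost some infectivity through adsorption or damage to this enveloped virus. However, the buffer control undergoes the same spins, so shared losses cancel in the ratio. For example, if filtration halves both inocula and pretreatment removes 80% of the remaining infectivity, the preparations retain 50% and 10% of the starting amount, which is still an 80% reduction. To mimic inhibition, filtration would have to remove treated virus selectively, and there is little reason to expect that from a small, soluble polyanion. A nominal multiplicity of 0.5 also leaves ample signal after moderate losses.

The percentage inhibition, 100 × (1 − treated positive fraction/buffer positive fraction), should therefore be a fair estimate of how much pretreatment reduces infection under these conditions, within the variation among the three experiments.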